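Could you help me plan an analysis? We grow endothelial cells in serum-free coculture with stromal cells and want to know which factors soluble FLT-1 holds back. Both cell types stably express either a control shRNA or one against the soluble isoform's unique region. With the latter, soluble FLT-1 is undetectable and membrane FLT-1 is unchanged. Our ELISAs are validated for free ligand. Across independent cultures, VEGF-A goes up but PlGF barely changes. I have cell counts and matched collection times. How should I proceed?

Free concentrations like these reflect a balance among secretion, capture by the decoy, and removal by cells. When capture is undone, a ligand rises by roughly its bound pool times the fraction freed, before turnover is considered.

That fraction is a concern when people use a neutralizing antibody, which may release one ligand and leave another bound at an overlapping site. They need to test each ligand on preloaded receptor before interpreting a flat result. Your knockdown has removed the soluble receptor itself, so it cannot be retaining PlGF selectively. You can go straight to the standard analysis.

1. Convert the readings to concentrations using each plate's standard curve, and confirm that both ligands lie within the quantifiable range.
2. Average technical replicates, treating each independent culture as one observation. Use your cell counts to account for differences in density.
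3. For each ligand, estimate the difference between knockdown and control with a confidence interval. Pair cultures that were set up together.
4. Report the VEGF-A increase as support for sequestration by soluble FLT-1. Avoid equating it with the amount normally bound, since secretion and uptake continued while the medium accumulated.
5. Report that removing soluble FLT-1 had little effect on free PlGF, provided the interval is narrow enough to exclude a change you would care about. This fits either a small bound pool or prompt removal of the extra free PlGF.
6. Show the soluble and membrane FLT-1 measurements beside the ligand data. They document the depletion and support attributing the effect to the soluble form. The membrane receptor can still bind both ligands in both groups, so limit your claim to the soluble decoy.

You can complete all of this with the data you already have.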